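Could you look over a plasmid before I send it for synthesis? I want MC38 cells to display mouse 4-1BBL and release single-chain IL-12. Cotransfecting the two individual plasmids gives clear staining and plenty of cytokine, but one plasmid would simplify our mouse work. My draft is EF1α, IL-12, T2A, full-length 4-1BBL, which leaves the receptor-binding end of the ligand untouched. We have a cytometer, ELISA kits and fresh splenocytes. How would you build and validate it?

Move 4-1BBL to the front of the reading frame. It is a type II membrane protein, and behind IL-12 and T2A you risk losing nearly all of its surface expression. IL-12 would still be secreted, so your ELISA would give no warning. For this pair, position matters far more than an untouched C-terminus. The upstream signal peptide may interfere with insertion of the ligand, but the cause is not established.

1. Put full-length 4-1BBL immediately after the Kozak sequence. Retain its signal anchor, add no signal peptide, and delete its stop codon.
2. Add T2A in frame, accepting roughly twenty extra residues on the ligand's outer end.
3. Finish with single-chain IL-12 and a stop codon. Keep the signal peptide of p40 and leave out that of p35.
4. Transfect it alongside your two-plasmid mixture at the same total DNA mass. Support for this order is limited to one pair, one 2A peptide and one melanoma line, so including your original draft would show whether it holds in MC38.
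5. At about 48 hours, stain unpermeabilized cells for 4-1BBL and run the IL-12 ELISA on their medium. Drop any design that loses either product.
6. Co-culture the cells with splenocytes and measure IFNγ. If the response is weak, look for uncleaved fusion protein on an immunoblot.

Be prepared for severalfold less IFNγ than you get with two plasmids, even when staining is comparable, since the remnant may cost some potency. That alone is no reason to abandon a construct that expresses both proteins well, because co-culture may not predict its effect in mice. Equivalence in animals is not established either, so keep a two-plasmid arm in your first experiment. I would not count on a furin site to rescue your draft, as that is untested.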